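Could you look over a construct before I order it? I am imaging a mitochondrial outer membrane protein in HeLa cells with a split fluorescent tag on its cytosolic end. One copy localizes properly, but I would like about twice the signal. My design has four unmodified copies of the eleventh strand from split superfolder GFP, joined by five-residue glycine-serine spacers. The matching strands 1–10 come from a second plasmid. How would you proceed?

Order it as drawn. Repeats need redesign when a strand that works alone performs poorly in tandem, as the mNeonGreen3A strand does, probably because neighboring copies stick together. Yours comes from superfolder GFP, whose strand repeats well with ordinary spacers. Four copies should give roughly two to three times the signal of one, which meets your goal.

1. Keep the array fused to your folded protein, in the same position as the single tag.
2. Express a reference fluorophore from the transcript of each tagged construct, and put a different marker on the large-fragment plasmid.
3. Transfect the one-copy and four-copy versions in parallel, with a fourfold excess of large-fragment plasmid and equal total DNA. Include an intact GFP fusion as a benchmark.
4. In marker-positive cells, take the median ratio of green to reference signal. Divide the four-copy value by the one-copy value to get your gain.
5. Confirm that the label still outlines mitochondria and forms no aggregates in the brightest cells.

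A gain below four is normal, so go on to your imaging if those checks pass.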